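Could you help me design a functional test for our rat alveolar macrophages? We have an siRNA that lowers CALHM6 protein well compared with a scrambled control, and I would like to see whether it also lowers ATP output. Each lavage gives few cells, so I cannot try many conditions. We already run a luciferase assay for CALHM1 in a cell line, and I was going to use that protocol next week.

Collect ATP during three hours of activation in normal calcium-containing medium. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 at the start, then leave the medium untouched at 37°C so that ATP builds up with little breakdown. Compare the rise above inhibitor-only wells between your two siRNA groups.

Brief calcium removal, as used for CALHM1, would probably make your knockdown look ineffective. Even plentiful CALHM6 gives no detectable response, apparently because it needs recruiting to the surface. This advice rests on sparse mouse evidence, so pilot the timing in your rat cells.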